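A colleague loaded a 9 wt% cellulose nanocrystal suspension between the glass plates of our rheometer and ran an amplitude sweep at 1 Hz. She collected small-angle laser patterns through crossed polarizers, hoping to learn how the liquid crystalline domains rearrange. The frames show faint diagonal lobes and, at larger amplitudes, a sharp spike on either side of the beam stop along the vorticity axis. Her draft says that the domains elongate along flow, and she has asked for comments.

Before keeping that sentence, remove the sample and photograph the pattern at several rotations of the lower plate. Glass and other optical parts can produce these same spikes, and crossed polarizers do not reliably remove them. A lone blank could land on a clear patch of plate and give false reassurance. Nor does the onset at large amplitude settle the matter, because the plate's excursion and the suspension's birefringence also change with strain.

I would revise the work in this order.

1. Take the blanks around a full turn, with the sweep's beam position, polarizer settings, exposure, and gain. Turn the upper plate as well if you can.
2. If any blank has spikes, clean the optics or locate a clear plate position, and repeat the sweep.
3. Mask whatever artifact remains. Read the sector widths from the blanks, apply them at all amplitudes, and omit those pixels from averages. Subtracting one blank would leave errors wherever the plate angle differs.
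4. Convert radius r on the screen to q = (4π/λ)sin(θ/2), where θ = arctan(r/L), λ is the laser wavelength, and L is the distance from sample to screen. Plot intensity against azimuth in a fixed q band that clears the beam stop and resolves the lobes.
5. Quote lobe angles only if all peaks can be found reproducibly, opposite ones are about 180° apart, and slightly different mask widths leave them in place. Call hidden lobes unresolved.
6. Name the control, confirmed artifacts, and masked sectors in the caption. Until you have blanks, write that the spikes' origin is undetermined.

The evidence for this artifact is qualitative and limited, and your spikes may be real. Leave them unmasked if no blank shows them, they return after cleaning and reloading, and they track deformation reproducibly. They would then indicate micron-scale structure. Alignment of the nanocrystals themselves would still need birefringence or X-ray support.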